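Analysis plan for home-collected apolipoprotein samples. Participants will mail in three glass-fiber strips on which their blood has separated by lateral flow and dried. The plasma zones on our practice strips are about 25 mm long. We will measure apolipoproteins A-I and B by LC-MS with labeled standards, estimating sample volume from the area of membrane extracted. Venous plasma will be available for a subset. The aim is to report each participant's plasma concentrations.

Estimating volume from area assumes an even protein yield along the strip, which these devices may not provide. Membrane adjoining the red cells can give almost double the yield of the remainder, and labeled standards cannot correct for where a piece was cut.

We will therefore cut across each strip at 5 and 20 mm from the red-cell edge and extract everything between the cuts. The position will be fixed because yield still slopes downward within it. Since these distances have little validation across devices, we will first profile successive 5 mm segments from three strips for each of two or more donors. We will move the window if raw yield per area levels off elsewhere, then calibrate it against venous plasma.

For each strip, we will plot every protein's relative deviation from its replicate mean. Shared shifts will be corrected as response × (mean total protein across strips / this strip's total protein). Uncorrected results will be retained to preserve total-protein differences between participants. Each target will need a coefficient of variation under 20% and a review of its strip-to-liquid ratios, because strong overall correlation can conceal bias.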